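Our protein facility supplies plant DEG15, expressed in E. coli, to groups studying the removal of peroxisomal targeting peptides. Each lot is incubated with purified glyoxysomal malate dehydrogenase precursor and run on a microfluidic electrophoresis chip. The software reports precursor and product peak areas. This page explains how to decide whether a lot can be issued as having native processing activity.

Product peaks arise whenever something cuts the precursor's unusually susceptible junction, including unrelated proteases or DEG15 acting nonspecifically.

1. Also test thiolase and glyoxysomal citrate synthase precursors, because these discriminate native processing.
2. Issue lots only when both give discrete mature-sized peaks absent from buffer and inactive-enzyme runs. Malate dehydrogenase cleavage alone establishes only proteolysis.
3. Hold that standard even if every lot fails, since bacterial enzyme may lack specific activity despite calcium and calmodulin.
4. Check the procedure with plant-derived dimer where available, because it remains unvalidated.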